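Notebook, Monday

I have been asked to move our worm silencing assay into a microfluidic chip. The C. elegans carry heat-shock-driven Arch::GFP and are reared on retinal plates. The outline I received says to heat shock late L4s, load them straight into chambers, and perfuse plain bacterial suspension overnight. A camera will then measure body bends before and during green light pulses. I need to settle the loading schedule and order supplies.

Above all, I have to keep retinal in their food while Arch accumulates. Loading the chip cuts off that supply. Free retinal probably becomes insufficient within about 6 hours, and Arch takes around 12 to reach full effect. I would be filming fluorescent worms that never stop.

I could add retinal to the perfusion, but I do not know how well the chip would deliver it. Loading later is simpler. After 30 minutes at 37°C, I will keep the worms for 24 hours at 20°C in darkness, on bacteria containing 500 µM all-trans-retinal. Then they can enter the chip, since Arch that has bound retinal stays usable for at least a day.

I will record soon after loading, using 550 nm light at 11–16 mW/mm² at the chambers. These timings are only loosely established, so I want a never-fed group in the chip and a continuously fed group on plates. If green animals ignore the light, I will feed them retinal for 3 hours and retest. Recovery would implicate the cofactor.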